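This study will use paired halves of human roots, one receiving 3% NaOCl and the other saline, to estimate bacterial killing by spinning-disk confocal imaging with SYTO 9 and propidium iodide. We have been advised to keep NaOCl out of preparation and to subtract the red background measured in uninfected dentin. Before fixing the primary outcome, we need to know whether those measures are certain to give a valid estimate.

Rationale. They are not certain to. Dentin exposed to NaOCl and EDTA shows red after staining in the absence of bacteria, which pushes red/total upward. Changing the preparation removes that stage's contribution, but NaOCl treatment also generates background. Pairing will not cancel it, since only one half receives NaOCl. Subtraction is the first remedy to try, although it is unvalidated and has no standard criteria.

Specimens. All roots will be filed under saline, cleared with sonically activated 17% EDTA and washed with ultrapure water. Uninfected pairs will undergo both treatments and be imaged before and after staining, with laser power and camera exposure fixed across the study.

Scoring. We expect more red in the uninfected NaOCl halves than in their saline partners. We will derive an exclusion rule from these controls and examine whether it removes dentin signal while leaving bacteria distinguishable in infected halves.

Primary outcome. We will report the within-pair difference in red fraction after background exclusion. Parallel pairs will be cultured, and their colony counts will become the primary outcome if the signals remain inseparable.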